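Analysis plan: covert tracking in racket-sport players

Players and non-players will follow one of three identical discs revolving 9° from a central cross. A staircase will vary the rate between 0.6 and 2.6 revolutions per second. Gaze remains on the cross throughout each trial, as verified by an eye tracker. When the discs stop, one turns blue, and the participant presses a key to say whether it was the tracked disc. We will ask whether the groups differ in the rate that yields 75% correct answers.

Rates this high would be a concern if saccade landing points measured position. Saccades to revolving targets fall short well before attention loses track, so such designs need a ceiling near 20°/s along the orbit to keep amplitude at about 85% of the radius. Here, participants hold fixation and answer by key, so no saccade enters the measurement and that ceiling does not apply. We will run the full staircase, discard fixation breaks, fit each participant's psychometric function, and compare the groups' 75% thresholds with Welch's t-test.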